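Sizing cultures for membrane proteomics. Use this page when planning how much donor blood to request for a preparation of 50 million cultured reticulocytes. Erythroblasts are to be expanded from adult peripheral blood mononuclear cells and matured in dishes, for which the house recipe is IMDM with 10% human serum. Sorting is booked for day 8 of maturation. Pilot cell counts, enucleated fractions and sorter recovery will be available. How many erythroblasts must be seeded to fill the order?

Most people would divide the target by the pilot yield in the house recipe and request more blood to cover any shortfall. That builds the low yield of IMDM into the order. These cells are about a quarter enucleated on day 8 in IMDM, but over half enucleated in human plasma-like medium (HPLM), which also gives more cells. Choose the base before doing the arithmetic.

1. Split one pilot batch between IMDM and HPLM with the same supplements, density and feeding. This separates the effect of the base from that of the donor.
2. Include a dish of the production recipe, which is HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Do not reduce serum further, because enucleation drops below 2%. Leave out insulin and heparin, since yield holds without them.
3. Refresh on days 3 and 6, keeping serum and transferrin in the feeds. With serum present, erythropoietin is needed for the first three days only.
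4. Count on day 8, excluding objects under 7 µm, because extruded nuclei would inflate the forecast. Measure the CD235a-positive, DRAQ5-negative fraction and verify it on cytospins.
5. Multiply count by fraction, then divide by the number of erythroblasts seeded. This gives reticulocytes per input cell, which captures both growth and enucleation. If both bases perform poorly, examine cells and supplements before ordering anything.
6. Calculate the seeding requirement as 50 million ÷ (reticulocytes per input cell × fractional sorter recovery). Convert that to blood volume using the erythroblasts obtained per milliliter during expansion.
7. Use day 8 figures only for a day 8 sort. Whether IMDM catches up afterward is unknown, so a later booking needs both yields measured on that day.

Enucleation alone does not establish normal function, so describe the samples accordingly. Once other donors confirm the higher yield, size the blood request on the HPLM production recipe.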